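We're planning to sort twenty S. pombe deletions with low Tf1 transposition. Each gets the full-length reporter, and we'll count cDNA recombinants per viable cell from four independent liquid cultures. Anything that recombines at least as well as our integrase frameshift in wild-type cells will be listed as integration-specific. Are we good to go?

Best answer: People usually worry that patch assays miss modest reductions, but your liquid counts take care of that.

My concern is that your pass mark comes from a large lesion meant to stop a single step. Large lesions tend to carry off neighbouring functions. Plant pathologists meet this when cutting a long predicted secretion signal from a fungal protein also abolishes its detection by an immune receptor, possibly because needed residues go with it.

Your frameshift discards the integrase protein, which boosts recombination even when catalytically useless. Your deletions still encode it, so that boost can mask an earlier defect and pad your list.

Use stable, catalytically dead integrase as the standard. Expect about 67% of wild type, so a strain at the frameshift's 45% is a third short. Run several active-site substitutions, confirmed to make normal protein without integrating, and put the cutoff just beneath their average. Blot every passing strain for Gag and integrase, and set aside any reduced twofold or more.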